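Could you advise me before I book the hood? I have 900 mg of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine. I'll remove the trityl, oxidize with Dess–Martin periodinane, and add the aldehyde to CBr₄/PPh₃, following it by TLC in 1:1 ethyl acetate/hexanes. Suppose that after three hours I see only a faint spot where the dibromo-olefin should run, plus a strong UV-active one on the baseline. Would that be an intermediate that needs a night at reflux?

That pattern would fit the known failure of this uridine with its base unprotected: very little olefin and a highly polar compound. Refluxing overnight won't convert it. The uracil probably takes part in a side reaction.

Keep the trityl on for now and benzoylate N3 first, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Then detritylate for an hour with 3% trichloroacetic acid in dichloromethane and triethylsilane (3.1 equivalents).

The benzoyl is the likely reason this route works, but other conditions may contribute, so copy its oxidant too. Heat with IBX (2.5–2.6 equivalents) in acetonitrile at 85 °C for two hours behind a shield. Cool, filter, and dry by co-evaporation with anhydrous acetonitrile.

Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane at 0 °C for 30 minutes. Add the aldehyde dropwise at that temperature and stir for two hours at room temperature.

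Expect about 50–55% over oxidation and olefination, or 35% overall. Put your 900 mg through this sequence.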